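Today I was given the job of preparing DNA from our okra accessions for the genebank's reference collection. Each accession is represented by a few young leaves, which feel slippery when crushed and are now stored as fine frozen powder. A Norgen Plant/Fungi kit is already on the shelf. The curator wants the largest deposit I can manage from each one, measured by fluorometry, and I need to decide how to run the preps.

That slipperiness makes me question the kit's 65°C step. Hot CTAB lysis may bring more mucilage into solution and so reduce DNA capture on the column. Ten minutes at about 25°C can raise recovery from young eudicot crop leaves by half or more, although the mechanism is uncertain and I cannot assume okra responds. I will split about ten spare powders equally between the two temperatures and compute exp(mean(ln(unheated yield / heated yield))). If that is convincingly above one, with good A260/A230 and intact DNA, I will prepare the collection unheated.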